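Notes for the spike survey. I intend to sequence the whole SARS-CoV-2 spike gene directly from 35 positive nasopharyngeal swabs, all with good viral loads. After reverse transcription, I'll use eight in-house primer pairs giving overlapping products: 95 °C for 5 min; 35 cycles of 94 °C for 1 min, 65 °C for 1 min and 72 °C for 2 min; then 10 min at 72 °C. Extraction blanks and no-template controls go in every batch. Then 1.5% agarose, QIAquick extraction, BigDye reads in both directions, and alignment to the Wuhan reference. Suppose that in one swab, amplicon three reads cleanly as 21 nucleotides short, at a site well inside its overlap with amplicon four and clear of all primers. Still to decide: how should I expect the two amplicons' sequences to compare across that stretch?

Could the gap have been made in the tube? With a good viral load, amplification starts from many templates, and direct Sanger sequencing reports their consensus. A rare reverse transcription or polymerase slip would remain a minor species, and a substantial mixture would give overlapping peaks beyond the junction. Base-calling errors would not neatly remove the same 21 bases in both directions. A clean read therefore points to a real deletion in the dominant viral sequence. Loss of 21 nucleotides also preserves the reading frame, shortening spike by seven residues, which is biologically plausible.

Amplicon four copies the same stretch from the same viral population. The site is clear of all primers, so it should amplify normally, and it lies far enough inside the overlap to be read well.

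I should expect the two amplicons to agree, both lacking the same 21 nucleotides at the same position relative to Wuhan, with identical flanking sequence. That agreement will confirm the deletion in a separate PCR.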